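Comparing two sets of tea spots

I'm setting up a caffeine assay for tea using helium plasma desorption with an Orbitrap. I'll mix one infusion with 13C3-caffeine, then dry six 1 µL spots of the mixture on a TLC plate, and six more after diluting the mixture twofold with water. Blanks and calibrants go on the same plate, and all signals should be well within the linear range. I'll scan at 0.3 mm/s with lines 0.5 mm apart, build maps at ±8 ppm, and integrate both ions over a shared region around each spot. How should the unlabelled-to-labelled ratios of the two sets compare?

The labelled standard is mixed into the infusion before dilution, so adding water halves the concentrations of both forms of caffeine together. Each diluted spot contains half as much of each, in the same proportion. Because carbon-13 labelling barely changes adsorption, volatility or proton affinity, the two forms should also spread, desorb and ionize alike. Any relief of matrix suppression on dilution should benefit both equally.

One possible concern is how the spots are sampled. Dilution may change the drying pattern, and lines 0.5 mm apart could miss the most intense part of a spot a few millimetres wide. That could noticeably affect a single ion's maximum or total signal. To alter the ratio, however, the two forms would have to occupy different positions or be sampled differently. Here they travel together, are recorded in the same scans and are integrated over the same region, so these effects cancel. Reading both at a shared maximum would be noisier, but should give much the same ratio.

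A second concern is background in one channel, which would matter more in the diluted spots. The protonated ions, near m/z 195.088 and 198.098, are well separated, and natural caffeine contributes very little at three mass units higher. A fixed background equal to 1% of the undiluted signal would shift the ratio between sets by only about 1%. With narrow extraction windows, blanks on the plate and signals well within the linear range, a substantial unnoticed bias is unlikely.

The two sets should therefore give the same unlabelled-to-labelled ratio within measurement scatter, although each ion's absolute signal will be roughly halved in the diluted set. Both should return the same caffeine concentration for the original infusion, with no additional factor of two applied to the result calculated from the ratio.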